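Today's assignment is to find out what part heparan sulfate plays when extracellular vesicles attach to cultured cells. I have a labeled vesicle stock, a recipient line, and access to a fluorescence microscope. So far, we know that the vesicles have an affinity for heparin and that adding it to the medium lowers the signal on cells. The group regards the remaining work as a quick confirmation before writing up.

What do I actually know? Heparin interferes, but it is more sulfated than heparan sulfate (HS), is less selective, and might clump vesicles. Native HS could still be in their way. For fibroblast vesicles on fibroblasts, losing HS from either side can mean roughly 2 to 2.5 times as much binding. That evidence is narrow and reports conflict, so I must measure the direction for my own pairing.

Detection range therefore comes first. I need linearity between about 0.1 and 5 times control, with gain chosen on a digested trial sample and checked against the mock. If controls nearly fill the scale, a large increase could look like very little.

Next come the cells. My starting treatment is an hour at 37°C with 1.2 milliunits/mL heparinase I and 0.6 milliunits/mL heparinase III, tuned until immunostaining shows removal. Mock treatment supplies the baseline, chondroitinase ABC tests specificity, and a known HS-dependent ligand should largely stop binding.

The labeled vesicles need their own digestion, at half strength, overnight at room temperature. Both they and their mock go through size exclusion afterward. I want HS loss by ELISA, unchanged size and particle brightness, and equal counts before comparing them.

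Then I put roughly 5 × 10^10 vesicles/mL on chilled cells, hold them at 4°C for an hour, wash, fix, and image. This tells me about attachment only.

My readout is integrated fluorescence per nucleus, with a single threshold within each experiment. Fold change is exp(mean(ln(treated/mock))) over independent pairs, and the t-test compares the log ratios with zero.

Less binding would point to an attachment role. More would point to a barrier, in which case I should look for partners on immobilized matrix proteins and then remove those candidates from cells, remembering that broad proteases cannot name an individual protein.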